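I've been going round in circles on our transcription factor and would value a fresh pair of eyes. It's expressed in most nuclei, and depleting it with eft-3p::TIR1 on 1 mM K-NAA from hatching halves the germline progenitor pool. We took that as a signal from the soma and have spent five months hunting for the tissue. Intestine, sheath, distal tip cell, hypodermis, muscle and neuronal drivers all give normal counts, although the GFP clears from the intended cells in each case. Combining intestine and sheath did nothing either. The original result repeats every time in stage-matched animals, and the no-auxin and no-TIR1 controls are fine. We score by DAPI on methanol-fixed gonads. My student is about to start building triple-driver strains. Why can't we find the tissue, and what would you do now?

My best bet is that the tissue is the germline itself. The eft-3p driver is usually called somatic, but prolonged auxin can let it deplete a germline target, probably through weak TIR1 expression there. That would explain why every somatic driver fails, and neither DAPI counts nor your controls would reveal it. This varies between labs and may not hold for your factor, so pause the triple drivers and check.

- First, image the factor's GFP in distal germ nuclei of live or freshly dissected eft-3p animals, with and without K-NAA, at identical settings. Subtract background from untagged worms and compare with tagged worms lacking TIR1, since TIR1 can degrade some protein without auxin. Include larvae, since the pool is established then. Even partial loss matters, and invisible TIR1 fluorescence doesn't exclude activity.
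- Meanwhile, cross in a germline TIR1, such as sun-1p or mex-5p, and repeat the treatment from hatching. If GFP clears and the pool halves, germline loss is sufficient. Rescue of the eft-3p phenotype by an untagged germline transgene would clinch it.

If germline GFP is untouched, or germline-only depletion is at least as deep and does nothing, return to the soma. Check whether your drivers act early enough and what they miss, particularly the somatic gonad precursors and pharynx, where impaired feeding could shrink the pool. Only then test redundancy, preferably by restoring untagged protein one tissue at a time in the eft-3p background.

If it is the germline, those five months have given you good supporting evidence for cell autonomy.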